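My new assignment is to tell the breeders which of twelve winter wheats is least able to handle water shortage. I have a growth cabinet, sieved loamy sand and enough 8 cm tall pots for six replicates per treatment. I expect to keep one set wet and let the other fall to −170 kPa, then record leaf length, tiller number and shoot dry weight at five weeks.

I need to be careful about what I promise. This much drying can roughly triple the soil's penetration resistance, and young wheat facing similar resistance grows shorter leaves and fewer tillers even when water and nitrate are plentiful. Cultivars differ in that response, so I could steer the breeders toward the wrong trait. How much of the stunting in dry pots is mechanical has not been settled.

First, I'll give every pot the same nutrient dose and adjust watering by weight so that all twelve dry at one pace.

Second comes the essential measurement. I'll pack and sow spares exactly like the screen, let the plants dry some to the target water content, and keep the others wet. A 2 mm, 30° cone penetrometer pushed to 50 mm will give me resistance. If it stays low and similar, I can skip hardening controls. A clear rise counts even below 0.75 MPa, since that level already stunts wheat and less might. The reading won't identify what limits growth.

Third, I'll tabulate resistance next to matric potential for both treatments.

Fourth, if the breeders want sensitivity to hard soil, I'll grow the same wheats in sand columns standing in nutrient solution, with the water table 30 cm down. From transplanting, 17 kg on a 14 cm surface disc gives about 0.75 MPa, against 0.2 MPa under foam dummies. I'll compare stressed-to-control ratios between columns and pots for each trait. Leaf responses may agree, but cultivar differences in tillering and biomass don't carry over. The test is workable, though it hasn't been shown to improve selection and can't apportion the losses in my pots.

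Fifth, if they want the cause, my first attempt will be to vary strength and matric potential independently. Until those are separated, I'll deliver a ranking of seedling sensitivity to drying in this soil.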